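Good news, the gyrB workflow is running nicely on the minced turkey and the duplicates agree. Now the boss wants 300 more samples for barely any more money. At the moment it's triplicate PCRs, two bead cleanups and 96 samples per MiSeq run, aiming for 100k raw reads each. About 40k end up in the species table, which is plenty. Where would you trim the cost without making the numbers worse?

I'd go to single PCRs and put more samples on each run, keeping the cleanups for now.

- Dropping triplicates cuts those PCR reagents by two thirds, and usually changes little when template is plentiful. Keep the polymerase and cycle number, and retain replicates for weak, early-storage samples.
- Sequencing is probably the biggest saving. Two runs of about 160, including controls, replace four. At 60k raw reads each, you'd need roughly 10 million per run, about what you aim for now, and keep around 24k per sample. That is ample for species above 1%. Check you have enough index combinations.
- Find out where the other 60% of reads go. If it's trimming or merging, better settings could recover depth for free. If it's primer dimer or turkey DNA, better size selection may help. If they drop out at classification, check for parE, a paralogue that broad degenerate gyrB primers also amplify. It can supply most Carnobacterium, Leuconostoc and Brochothrix reads, so discarding it undercounts them. In that case, add parE references, sum both genes per species, check against your mock and reprocess the earlier samples to match.
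- For a further saving, keep the first cleanup, then quantify, pool and clean the indexed libraries in one tube. Skip this if dimers are prominent.

Before committing, subsample your existing raw reads to 60k and rerun the analysis. Try 30k too, because if that holds up, a single run could do. Then put a dozen old extracts through the cheaper prep and check that they agree as closely as your duplicates do. Keep the blanks, mock community and careful normalisation, since uneven pooling hurts more at lower depth.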